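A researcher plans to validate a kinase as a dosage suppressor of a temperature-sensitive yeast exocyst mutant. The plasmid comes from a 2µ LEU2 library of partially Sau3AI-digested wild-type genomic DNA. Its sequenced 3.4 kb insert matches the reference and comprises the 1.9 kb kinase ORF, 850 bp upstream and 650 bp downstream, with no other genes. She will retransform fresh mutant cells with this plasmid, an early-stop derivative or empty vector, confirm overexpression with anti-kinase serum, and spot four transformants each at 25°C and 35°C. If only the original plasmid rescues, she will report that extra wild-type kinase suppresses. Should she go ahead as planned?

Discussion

The claim has three parts: the kinase protein causes rescue, that protein is wild type, and it is present in excess. Each can be checked against the ways a library clone might mislead.

First consider what was cloned. Partial Sau3AI digestion cuts without regard to gene boundaries, so a suppressor can be a truncated kinase freed from its regulatory domain, or a neighbouring gene carried along. Here the whole 1.9 kb reading frame is present, matches the reference and has no companions. Its 850 bp upstream and 650 bp downstream are ample for a typical yeast promoter and terminator, making a fusion to vector sequence implausible.

Next, a high-copy insert could act without its protein, by titrating a transcription factor or producing an unannotated RNA. The early-stop derivative retains virtually all that DNA while eliminating the full-length kinase. Nonsense-mediated decay might also lower its messenger RNA, but rescue by that message independently of its product is remote. Readthrough or reinitiation would tend to make the control rescue, which would stop her making the claim rather than falsely support it.

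The cells could also be responsible, since temperature-sensitive strains acquire revertants and chromosomal suppressors. Retransforming fresh cells separates the plasmid from the original isolate's history. Four transformants guard against a chance revertant and sample the variation in 2µ copy number. Empty vector matches the leucine selection, and the 25°C plates reveal unequal loading or toxicity.

Finally, extra gene copies need not yield extra protein, but the antiserum tests this directly on the untagged kinase. Whether catalytic activity is needed, and whether the kinase acts on the exocyst itself, are separate questions on which her proposed statement does not depend.

She should go ahead as planned. If only the original plasmid restores growth at 35°C and the blot confirms overexpression, she can report with high confidence that extra wild-type kinase suppresses this mutant.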